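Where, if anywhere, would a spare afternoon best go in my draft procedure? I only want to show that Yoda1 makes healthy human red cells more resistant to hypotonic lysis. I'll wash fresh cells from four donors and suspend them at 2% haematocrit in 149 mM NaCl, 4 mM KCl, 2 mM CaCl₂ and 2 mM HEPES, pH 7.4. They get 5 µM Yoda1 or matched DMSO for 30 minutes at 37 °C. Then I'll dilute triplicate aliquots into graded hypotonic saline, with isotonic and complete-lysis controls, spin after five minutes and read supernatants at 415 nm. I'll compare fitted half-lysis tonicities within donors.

Washing takes a red cell out of plasma, removing albumin that might bind Yoda1, and leaves it in a buffer with ample calcium. When Yoda1 opens Piezo1, calcium enters and activates the Gardos channel. With only 4 mM potassium outside, potassium leaves, and chloride and water follow. Some sodium enters through Piezo1, but potassium loss should dominate, and thirty minutes at 37 °C is enough for substantial shrinkage. The cell can now take up more water before its membrane is stretched to rupture.

During that wait it has no glucose, and its calcium pump is consuming ATP. That could complicate a recovery experiment, but here a weakening pump would tend to sustain the dehydration, while fresh vehicle-treated cells tolerate half an hour without fuel. The 2 mM HEPES is a light buffer, but the suspension is dilute, little acid is being produced and haemoglobin adds buffering of its own. Matched DMSO covers any solvent effect.

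On transfer to hypotonic saline, both Yoda1 and calcium are diluted. The protection should persist, because the lost potassium cannot be regained in minutes. Water enters within seconds, so five minutes is enough for vulnerable cells to burst, and small delays in loading the centrifuge should matter little. Any lysis caused by the drug itself would appear in the isotonic controls. The released haemoglobin absorbs strongly at 415 nm, but the complete-lysis controls already show whether the highest readings are within the instrument's range, and diluted micromolar Yoda1 would contribute negligibly beside it. Comparing half-lysis points within donors removes their baseline differences in fragility, and four donors are reasonable for showing a large, consistent shift.

Your claim concerns resistance to lysis alone, so channel blockers or volume measurements would answer a question you are not asking. Spend the afternoon running the procedure as written.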